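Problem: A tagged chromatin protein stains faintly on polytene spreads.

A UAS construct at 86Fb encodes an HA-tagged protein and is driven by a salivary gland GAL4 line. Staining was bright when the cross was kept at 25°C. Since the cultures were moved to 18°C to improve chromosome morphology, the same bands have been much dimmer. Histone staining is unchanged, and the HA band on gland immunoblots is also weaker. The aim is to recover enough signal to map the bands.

The usual remedy is to blame reduced GAL4/UAS expression and rear the larvae warmer. Its only real drawback here is that the chromosomes may spread a little less well.

That reasoning can point the wrong way when a coding sequence is attached directly to the Ubi-p63E promoter. Such constructs may yield more protein at 18°C, as co-expressed MSL1 and MSL2 do at 86Fb, although other proteins and sites need testing. This construct shares the landing site, but it is driven through UAS. The Ubi-p63E exception does not extend to it, and the weaker blot agrees with the familiar explanation.

Go ahead with the standard fix. Return the cross to 25°C, or try about 22°C as a compromise between signal and morphology. Keep the vials uncrowded and well yeasted, and dissect wandering third instar larvae. Raise a driver-only control alongside them to judge background staining. Once the bands are bright enough to map, use that temperature for every genotype you compare.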